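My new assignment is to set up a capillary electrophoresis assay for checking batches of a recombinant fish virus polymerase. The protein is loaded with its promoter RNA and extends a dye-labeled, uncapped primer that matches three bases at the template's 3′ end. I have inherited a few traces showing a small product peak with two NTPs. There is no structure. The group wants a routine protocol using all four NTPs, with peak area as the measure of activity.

The only evidence for this primer comes from an incomplete nucleotide mix. If the enzyme fixes template base 2 in its incoming-nucleotide site, +1, the third match reaches a base that may be buried. Such a primer can give a little product until the NTP complementary to base 2 arrives and, probably by competition, shuts it out. Good batches would then look dead, whatever the detector. More pairing would not free a buried base.

Here is my order of work.

1. With no structure to locate +1, I will compare overlaps of two and three, keeping the dye and the rest of the primer identical. If a structure appears, I will favor the primer ending opposite +1.

2. I will run each without the NTP matching the presumed +1 base, as long as the template allows some extension. Next I will add that NTP, and finally use all four. This is the deciding test. A peak that vanishes with no longer product replacing it tells me to reduce the overlap.

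3. I will include a primer-free reaction and one primed by a dinucleotide complementary to bases 1 and 2. Both need a labeled NTP and a suitable readout, since they lack my dye. The first may be blank even when nucleotide binds. Product in the second separates a priming failure from inactive protein.

4. I will stall synthesis by withholding an NTP and check against dye-matched standards that length equals primer length plus last position copied minus overlap. Misincorporation may add peaks about two nucleotides longer. If we join the promoter ends in one template, two long products about ten nucleotides apart could reflect stopping at or reading through the bound 5′ hook.

The effect is known only qualitatively, from one enzyme, and ours may let its template slide. I will let step 2 choose the primer.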